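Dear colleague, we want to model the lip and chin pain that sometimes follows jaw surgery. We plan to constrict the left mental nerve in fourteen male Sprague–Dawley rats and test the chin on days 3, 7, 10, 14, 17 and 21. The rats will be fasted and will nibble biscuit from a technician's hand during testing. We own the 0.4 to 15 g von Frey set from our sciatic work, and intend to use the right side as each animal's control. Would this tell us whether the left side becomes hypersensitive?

First, change the control: judge each side against its own preoperative baseline and against sham-operated rats. In fasted, hand-fed rats like yours, the constricted side's threshold stays stable while the uninjured side's rises to about twice that value by three weeks. Your design would report left-sided hypersensitivity although the left threshold had not moved.

You also need stiffer filaments, because chin thresholds in feeding rats lie near or above 15 g, where your set ends. I would proceed as follows.

1. Add a sham group, and train all rats for 12 days to rear and eat biscuit continuously from the fingers, taking it away if they snatch. Nearly all learn. Exclude those that do not, and any that consistently respond to the weakest filament.
2. Test in the home cage after an overnight fast, with the technician blind to the surgery, and feed the rats afterwards.
3. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Start at 8 g and press perpendicularly until the filament just bends. Step down after a flinch or fast withdrawal, and otherwise step up.
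4. Calculate the 50% threshold from six stimuli around threshold, giving non-responders 40 g.
5. Take three baselines on each side before surgery, then keep your planned test days.
6. Plot raw thresholds for each side and group over time. Extend the series if readings pile up at 40 g.

Dropping the biscuit might not stop the rise. Food reward may engage pain inhibition that works less well on the injured side, but constriction could instead dull both sides while true hypersensitivity masks the change on the left. A flat left side therefore does not prove normal sensitivity.

Claim hypersensitivity only for a left-sided fall relative to baseline and shams. Expect a flat left side and a rising right side, and report that as a rise in the uninjured side's threshold.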